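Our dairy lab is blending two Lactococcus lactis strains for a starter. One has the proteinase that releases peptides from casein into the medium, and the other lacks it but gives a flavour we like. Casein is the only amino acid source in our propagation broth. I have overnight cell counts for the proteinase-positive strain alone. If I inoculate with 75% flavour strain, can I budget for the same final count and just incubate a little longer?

Measure it before budgeting. Both strains live on peptides that only one pays to release, so the flavour strain may lower the final count as well as slow growth.

The effect can be severe. In Bacillus on protein, around 80% non-producers can leave both partners without measurable growth. Even a membrane does not protect them: at equal densities, giving non-producers the larger compartment can turn rescue into collapse. That threshold may not transfer to Lactococcus, though. Results across labs and organisms conflict, with some blends catching up or yielding more than pure producers.

Keep the vessel and total inoculum constant, and prepare 0%, 10%, 25%, 50% and 75% flavour strain at low, usual and high casein. Calculate each percentage from cells added, multiplying each stock's density by its volume. Count every blend until it stops increasing, however early the pure culture finishes. Include broth with predigested casein to confirm both strains grow when digestion is unnecessary.

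Choose using total plateau count and final composition together, because the flavour strain can gain share in a failing batch.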